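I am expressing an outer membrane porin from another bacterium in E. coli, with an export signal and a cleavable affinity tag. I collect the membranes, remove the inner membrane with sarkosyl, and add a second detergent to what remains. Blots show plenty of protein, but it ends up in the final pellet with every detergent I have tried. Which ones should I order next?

A blot like yours arises from two treatments in succession, and every detergent you tested received material already exposed to sarkosyl. That exposure can leave a porin insoluble in a detergent that would have extracted it from untreated membranes. A longer screen on the same pellet may therefore fail too, without telling you whether the protein was folded.

Prepare fresh total membranes and divide them in two. Give only one half the sarkosyl wash. Rotate portions of both overnight at 4 °C with 5% Elugent, 1% SB3-14 or a detergent you already own, in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl. Centrifuge for one hour at 100,000 × g, then blot matched amounts of each pellet, extract and wash.

If the untreated half gives more soluble porin, drop the wash and let affinity chromatography and gel filtration remove the inner membrane proteins. Try tag cleavage before settling on a detergent, since TEV protease can be inactive in SB3-14 yet work in Elugent.

Support for this effect is limited and its mechanism is unknown. Many porins tolerate sarkosyl, which is why the paired test matters.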